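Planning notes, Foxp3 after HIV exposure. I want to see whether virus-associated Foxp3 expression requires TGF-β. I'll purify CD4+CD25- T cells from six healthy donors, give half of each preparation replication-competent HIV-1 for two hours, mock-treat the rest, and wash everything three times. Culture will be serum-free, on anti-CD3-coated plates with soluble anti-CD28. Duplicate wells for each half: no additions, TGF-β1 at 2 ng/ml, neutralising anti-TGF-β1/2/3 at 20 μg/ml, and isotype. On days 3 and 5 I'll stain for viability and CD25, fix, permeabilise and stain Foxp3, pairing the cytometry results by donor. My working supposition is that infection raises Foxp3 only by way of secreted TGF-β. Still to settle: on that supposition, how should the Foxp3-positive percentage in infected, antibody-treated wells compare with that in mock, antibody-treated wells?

The antibody binds active TGF-β1, 2 and 3 outside the cell and keeps them from their receptors. At 20 μg/ml it is roughly 130 nM, against roughly 0.08 nM for 2 ng/ml TGF-β, so it should be in ample excess over what these cells secrete, with no serum to add more. CD3/CD28 stimulation itself induces some Foxp3 in human CD25- T cells, so I expect a background even with TGF-β blocked.

Could the antibody also change how well HIV replicates, and so upset the comparison? To move the prediction, the amount of infection would have to influence Foxp3 by a route that remains open. On my supposition, the virus raises Foxp3 only through TGF-β. Somewhat more or less infection would mean somewhat more or less TGF-β, neutralised either way, so the prediction is unaffected. Any effect of the antibody on activation or background Foxp3 is shared by the mock wells.

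The Foxp3-positive percentage among live cells should therefore be about the same in infected and mock antibody-treated wells, within each donor, on days 3 and 5. Neither need be zero, and both may fall below mock plus isotype if the cells' own TGF-β contributes to background. Infected should exceed mock in the untreated and isotype wells, and added TGF-β1 should raise Foxp3 in mock cells.

I'll calculate infected minus mock for each donor, expecting a positive difference with isotype that shrinks to about zero with anti-TGF-β.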